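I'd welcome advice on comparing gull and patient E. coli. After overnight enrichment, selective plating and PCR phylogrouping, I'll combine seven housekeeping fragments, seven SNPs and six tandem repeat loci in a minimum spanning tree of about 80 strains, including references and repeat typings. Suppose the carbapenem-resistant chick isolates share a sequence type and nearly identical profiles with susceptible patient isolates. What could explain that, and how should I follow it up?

Your markers work on different timescales. Housekeeping sequences and SNPs identify the lineage, while tandem repeats change quickly enough to distinguish strains within it. That speed could distort the tree's deep branches, because unrelated lineages can converge on the same repeat numbers. Your inference does not use those branches, though. The isolates already share a sequence type independently of the repeats, and at that short range fast markers are what you want. With references and repeat typings to show the method's resolution and reproducibility, the close relationship stands.

The difference in susceptibility is entirely compatible with it. Carbapenem resistance in E. coli commonly comes from a plasmid carrying a gene such as blaOXA-48, blaNDM, blaKPC or blaVIM, and gaining or losing that plasmid leaves your typing loci untouched. Porin loss combined with an ESBL or AmpC enzyme is another route. Chicks have not travelled, so they probably picked up the bacteria locally, from their parents or from food gathered at landfills or sewage-affected water.

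To follow up, confirm carbapenem MICs in both groups and test both for carbapenemase genes, since OXA-48 producers in particular can appear susceptible. Then sequence the matching isolates. Core genome SNP distances will distinguish a recent common source from membership of a widespread clone, and long reads will show whether resistance lies on a plasmid that the patient isolates lack. Conjugation assays can establish whether it is mobile. Sampling nearby wastewater, refuse sites and other chicks, with dates and locations, would help to find the source, as the tree alone gives no direction of transfer.

The most likely explanation is that gulls and patients carry the same human-associated lineage, and that the branch found in the chicks acquired a mobile carbapenemase gene, before or after reaching the birds. Whole-genome sequencing with plasmid reconstruction is the best next step.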